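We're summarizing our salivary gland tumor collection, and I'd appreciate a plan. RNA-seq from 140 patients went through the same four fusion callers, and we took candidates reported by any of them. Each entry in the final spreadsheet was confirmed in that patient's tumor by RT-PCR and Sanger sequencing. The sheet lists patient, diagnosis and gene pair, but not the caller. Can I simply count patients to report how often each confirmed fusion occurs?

Fusion lists arise when programs search for reads that span or bracket a junction between two genes. Each program handles ambiguous alignments differently, so a merged list normally contains real transcripts along with every program's mistakes. If those raw calls are counted, one noisy caller can make a rare fusion appear widespread, and a recurrence filter may then delete it. That situation calls for tracking callers and requiring agreement before counting.

Your entries, however, were each confirmed in the tumor concerned. A caller's unsupported claims never reached the sheet, so they cannot inflate its counts. You do not need to recover the caller column, and demanding multiple votes could only discard verified fusions. Go ahead with the ordinary tally.

1. Bring gene symbols to one naming standard so that aliases do not split a fusion across rows. Keep the confirmed orientation for reporting.
2. Count each patient once per gene pair, collapsing repeat specimens, reciprocal transcripts and alternative junctions.
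3. Divide each count by 140. Patients with no confirmed fusion belong in the denominator even if they have no row in the sheet.
4. Repeat the calculation within each diagnosis, using all analyzed patients with that diagnosis as the denominator. The overall figure depends on your mix of tumor types.
5. Give the numerator, denominator and a 95% binomial confidence interval, such as the Wilson interval, for every proportion. Small diagnostic groups will have wide intervals.
6. Retain frequent pairs. Some salivary tumor types carry a characteristic fusion in most cases, and being common is no reason to remove a confirmed finding.

In the methods, explain how candidates were nominated and verified. Describe the figures as frequencies of detected and confirmed fusions, since anything missed by all four programs would not have been tested.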